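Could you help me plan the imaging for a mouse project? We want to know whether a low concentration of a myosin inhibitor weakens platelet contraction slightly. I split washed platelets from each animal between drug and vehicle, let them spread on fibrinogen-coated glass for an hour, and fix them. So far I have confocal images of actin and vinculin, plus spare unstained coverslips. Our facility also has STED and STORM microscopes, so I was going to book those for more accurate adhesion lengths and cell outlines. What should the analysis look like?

Spend that microscope time measuring how tightly the structures are packed. Platelets seem to need little myosin activity to build a normal-looking cytoskeleton, so force can fall by about half while outlines and adhesion lengths barely move. Sharper length measurements will not solve that.

1. Include 3 µM blebbistatin as a benchmark. Stain and image each animal's conditions together, with identical settings. Sample roughly 20 to 50 cells per condition, choosing regions blind.

2. Image phalloidin by STED with pixels of about 20 nm. Draw profiles perpendicular to actin bundles, subtract background, and divide integrated intensity by width, always using full width at half maximum. Weaker contraction should lower this ratio.

3. Co-stain myosin IIA for STED, segment clusters with one consistent threshold, and take the median cluster intensity per cell. Expect dimmer clusters.

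4. On separate coverslips, image vinculin by STORM with Alexa Fluor 647, using the same blinking correction throughout. Cluster localisations inside adhesions with DBSCAN, starting at a 17 nm radius and a minimum of 15 points. Check these values against localisation precision and background in controls, fix them, and confirm that nearby values give the same conclusion.

5. Report clusters per adhesion area, cluster area, localisations per cluster, and density, which is localisations divided by cluster area. Expect larger, sparser clusters. Localisations are not molecule counts.

6. Keep adhesion length, actin alignment and spread area as controls that should barely change. Ragged outlines, lost alignment and extra actin nodules suggest stronger inhibition.

7. Average within cells, then compare paired summaries for each mouse.

The evidence behind these expectations is limited, so do not assume they hold in your mice. Run a pilot to estimate effect sizes and variation between animals. Because packing reflects force only indirectly, confirm the weakening on micropost arrays.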